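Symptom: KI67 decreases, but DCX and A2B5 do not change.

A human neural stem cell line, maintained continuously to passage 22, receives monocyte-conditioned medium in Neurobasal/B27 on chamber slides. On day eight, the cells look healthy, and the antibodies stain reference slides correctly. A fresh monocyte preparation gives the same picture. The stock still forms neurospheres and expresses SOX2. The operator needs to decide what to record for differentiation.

The usual response is to record no effect, taking the KI67 decrease as proof that the assay worked. However, proliferation can respond under conditions that hide differentiation. Neurobasal/B27 can keep both markers flat, and lengthy passaging can abolish the glial increase and weaken the neuronal one. Spheres and SOX2 do not establish responsiveness.

To resolve this, change the medium and the stock.

1. Return to cells below passage 10.
2. Plate them in KnockOut DMEM/F-12 plus 2% B27, keeping parallel Neurobasal/B27 chambers.
3. Add a single conditioned batch at 5%, 12.5% and 25% for eight days. Run mock-conditioned medium at each dose and an established inducer in both bases.
4. Test the interactions in percent positive ~ conditioning × basal medium × dose + (1 | experiment), separately for each marker.

Accept a negative result when it persists in young cells across media where the inducer works. Record the existing slides as unchanged at passage 22 in Neurobasal/B27, with masking not excluded. These recommendations rest on limited evidence, so retain the parallel chambers when checking a new line.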